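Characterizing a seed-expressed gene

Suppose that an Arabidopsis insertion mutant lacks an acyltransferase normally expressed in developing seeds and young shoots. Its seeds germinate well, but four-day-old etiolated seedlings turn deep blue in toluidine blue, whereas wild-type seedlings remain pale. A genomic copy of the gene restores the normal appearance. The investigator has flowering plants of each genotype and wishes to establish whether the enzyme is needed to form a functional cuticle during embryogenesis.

This question requires staining isolated embryos, because a genotype with permeable seedlings can still exclude dye before germination.

Correct staging matters most. Wild-type permeability begins to decline only near mid torpedo, well after the cuticle appears continuous. Use embryos that have expanded to fill the seed but have not dried, locating this window with a stained wild-type age series.

Mark newly opened flowers and collect equally aged siliques in parallel, verifying that the mutant has kept pace. Ideally, include a line with known embryonic leakage. Dissect out the embryos and load undamaged ones into baskets. Immerse for one minute in 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween 20, and wash five times in plenty of tap water. Photograph with undyed controls, then score the proportion stained and the coverage, treating malformed specimens separately. Sample generously, as half or more may stay pale despite a real defect.

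Provided wild type largely excludes the dye, blue mutant embryos support an embryonic requirement. Pale ones suggest that the barrier to this dye fails later.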